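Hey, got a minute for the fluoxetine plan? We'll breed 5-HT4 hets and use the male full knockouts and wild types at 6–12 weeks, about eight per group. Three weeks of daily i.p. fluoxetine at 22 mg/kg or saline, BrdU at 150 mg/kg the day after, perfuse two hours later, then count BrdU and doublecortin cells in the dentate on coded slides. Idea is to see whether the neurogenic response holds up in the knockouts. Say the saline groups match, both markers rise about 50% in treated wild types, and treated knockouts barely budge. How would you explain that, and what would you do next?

I'd start with what the markers measure. A two-hour BrdU pulse counts cells in S phase, so the knockouts would be missing the rise in proliferation. Doublecortin is less clean, because fluoxetine can change how long cells express it, but its agreement with BrdU makes a pure marker shift unlikely. Matching saline groups also argue against a depleted precursor pool.

My main concern is where the receptor is needed. It is tempting to picture serotonin acting on dentate 5-HT4 receptors, but these mice lack them everywhere, throughout life. Prefrontal 5-HT4 receptors help drive raphe firing, and fluoxetine can only preserve serotonin that has been released. Knockouts could therefore have normal baseline neurogenesis yet get a smaller serotonin rise. That rise would have to be much smaller to erase the response at this high dose, so I doubt it is the whole explanation, but these counts cannot exclude it. Lower drug exposure seems much less likely with injected littermates.

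I'd conclude that the neurogenic response to this regimen largely requires 5-HT4 in males, with the site still open. My best guess is an indirect route, in which mature granule cells, which express the receptor, supply growth signals to neighbouring precursors.

Next I'd delete or knock down the receptor in the adult dentate and repeat the treatment, alongside hippocampal microdialysis in treated wild types and full knockouts. A normal serotonin rise, together with loss of the response after local deletion, would place the requirement in the dentate. A BrdU chase of about four weeks would then show whether the extra cells become lasting neurons.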